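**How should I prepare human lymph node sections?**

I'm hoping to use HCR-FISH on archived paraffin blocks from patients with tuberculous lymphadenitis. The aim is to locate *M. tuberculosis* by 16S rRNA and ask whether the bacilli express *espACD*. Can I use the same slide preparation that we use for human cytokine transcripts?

**Best answer:** In paraffin-embedded mouse lung, heat retrieval suffices for host transcripts but leaves some bacilli dark. Digesting the envelope uncovers more and makes single-operon mRNA detectable. That's unproven in human tissue, and labs report different outcomes, so pilot your usual enzymes on your blocks with 16S, a bacterial mRNA you know is expressed and a negative control.

If you get rRNA but little mRNA, start with this series, adding RNase inhibitor throughout: amylase plus pullulanase, SDS, proteinase K, achromopeptidase, HCl, trehalose dimycolate hydrolase plus lysin B, lysozyme and finally retrieval.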